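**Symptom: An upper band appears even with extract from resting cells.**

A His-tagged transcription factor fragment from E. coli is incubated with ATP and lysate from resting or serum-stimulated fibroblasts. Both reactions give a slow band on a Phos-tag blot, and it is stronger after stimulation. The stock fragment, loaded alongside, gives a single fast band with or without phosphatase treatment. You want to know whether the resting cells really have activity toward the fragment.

**Likely cause:** The resting lysate has basal kinase activity.

**Reasoning:** A shift in every reaction can mislead when the bacterial host has already phosphorylated the substrate, since Phos-tag cannot tell old phosphate from new. In that case, the stock itself shows a slow band that phosphatase reduces. Your stock runs entirely in the fast position, and phosphatase changes nothing. Its starting shift is effectively zero, so the upper band formed after lysate was added.

**Action:** Keep using this batch as it is. Dephosphorylating and repurifying it would only cost time and protein.

1. Measure both bands on an unsaturated exposure and calculate slow/(slow + fast) for each reaction.
2. Compare resting and stimulated samples on the same blot, using independent lysates as replicates.
3. Make the routine checks that loading is even on an ordinary gel and that phosphatase reverses the new shift.

**Interpretation:** Report the resting value as basal phosphorylation and the extra shift as the serum response. Both reflect all the kinases and phosphatases in the lysate, so neither identifies a particular enzyme.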